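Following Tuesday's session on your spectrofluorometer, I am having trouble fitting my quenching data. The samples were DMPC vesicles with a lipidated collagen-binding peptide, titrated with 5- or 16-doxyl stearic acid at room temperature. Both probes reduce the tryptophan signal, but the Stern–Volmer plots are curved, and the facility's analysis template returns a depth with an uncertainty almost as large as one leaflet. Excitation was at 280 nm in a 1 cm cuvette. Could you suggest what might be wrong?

The likeliest problem is temperature. DMPC melts at about 24 °C, so at room temperature gel and fluid regions can coexist, with the peptide and probes distributed unevenly between them. Repeat at 35 to 37 °C, checking the temperature in the cuvette, or switch to POPC, which is fluid at room temperature.

Next, check what the template fits. Doxyl quenching in bilayers is largely static, so upward Stern–Volmer curvature is normal. Plot ln(F₀/F) against the probe's mole fraction in the membrane, which should be roughly linear. The two stearic acids can partition differently, so equal additions may not give equal membrane concentrations.

Downward curvature instead suggests an inaccessible population, usually unbound peptide. Titrate vesicles into about 2 µM peptide until the emission shift plateaus, and work at that lipid concentration, often 0.5 to 1 mM.

Absorption and scattering could also exaggerate the quenching. Measure the absorbance of your final sample at the excitation and emission wavelengths. If either exceeds about 0.1, use a shorter path cuvette or correct for the inner filter effect. Subtract matched vesicle blanks, correct for dilution, keep ethanol below 1%, and excite at 295 nm if the peptide contains tyrosine.

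To separate these quickly, replot Tuesday's data first, then repeat one titration at 37 °C with nothing else changed. A much better fit implicates the phase transition, while a persistent plateau points to incomplete binding.

If the uncertainty remains large, prepare separate vesicles with 15 mol% 5-, 10- or 14-doxyl PC mixed into the film, plus a quencher-free control. These probes stay in the bilayer, and a third depth helps because the 16-doxyl group moves widely and often loops towards the surface. Similar quenching at all three positions may reflect a broad depth distribution, while uniformly weak quenching suggests the tryptophan sits outside the hydrocarbon region. In either case, report a region rather than a single depth.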